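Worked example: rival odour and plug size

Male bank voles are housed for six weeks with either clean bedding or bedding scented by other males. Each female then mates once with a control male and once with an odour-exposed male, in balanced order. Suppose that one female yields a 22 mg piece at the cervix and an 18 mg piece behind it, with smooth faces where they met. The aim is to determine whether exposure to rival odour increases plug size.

The correct entry is 40 mg in total, with both pieces described and each male's mass marked as missing. Smooth faces do not prove separate origins. The 22 mg piece may contain material from both voles, in which case 18 mg understates the second male's plug by an unknown amount.

Leave such females out of the treatment comparison and give their number. Test the odour effect on plugs from single matings, held after at least seven days of rest. Alternatively, compare seminal vesicle masses, having first verified that they predict single-male plug mass in this colony.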